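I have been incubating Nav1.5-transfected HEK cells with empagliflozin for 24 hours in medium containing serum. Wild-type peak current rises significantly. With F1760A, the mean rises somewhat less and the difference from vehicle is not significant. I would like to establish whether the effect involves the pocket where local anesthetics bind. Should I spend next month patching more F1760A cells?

Put that month into Y1767A. Although F1760 is the main contact for acute block, it is a poor sole test of chronic enhancement. Empagliflozin can leave an ambiguous partial response in F1760A, and mexiletine clearly still enhances that mutant. Removing the Y1767 side chain abolishes the increase with either drug, so it offers a sharper contrast.

Run wild type and Y1767A together, adding F1760A if you have capacity. Take vehicle and drug dishes from the same transfection, and keep serum constant, because free drug is the total concentration times its unbound fraction. Wash after 24 hours, then measure current density in about 15 mM sodium from around −140 mV, checking full availability.

Report each construct's drug-to-vehicle ratio and the construct-by-treatment interaction from a model that nests cells within transfections. Significance in one construct and its absence in another does not establish a difference. Let your present variance determine how many cells you need.

Support for this residue is still indirect, so check Y1767A gating and try a second concentration before arguing for binding.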